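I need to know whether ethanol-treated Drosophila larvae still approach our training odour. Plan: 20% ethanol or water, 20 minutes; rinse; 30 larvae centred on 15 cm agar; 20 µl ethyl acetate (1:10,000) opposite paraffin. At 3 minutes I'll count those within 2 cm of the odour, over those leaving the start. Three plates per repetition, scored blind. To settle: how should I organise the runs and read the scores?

The bath does more than deliver a dose, because ethanol is itself an odour to larvae and any carried over could compete with the ethyl acetate. To matter, it would have to hold larvae at the centre or mask the source. A thorough rinse and brief blotting should leave too little for that, while the water bath matches the effects of immersion and handling.

Ethanol could also slow crawling, which would resemble weaker attraction. Counting only larvae that leave the start removes immobile animals but not slow ones. At roughly 0.5 to 1 mm per second, larvae can cover 9 to 18 cm in three minutes, against about 5 cm needed, so slowing would have to be marked. Smooth, evenly dried agar preserves that margin.

Paraffin oil is essentially odourless and makes a suitable blank if it is also the diluent. Ethyl acetate evaporates readily, but fresh drops on identical supports, kept off the agar, should sustain a gradient for three minutes.

The plan is sound. Run both treatments side by side from the same larval batch on fresh, lidded plates, alternating order and odour side under even lighting, with fixed delays after rinsing and adding odour. Average the three plates into one value per repetition and compare treatments within repetitions. Record the number leaving the start and the number in the equivalent paraffin zone. The odour zone covers at most about 7% of the plate, so a score well above that and above the paraffin side shows approach. Similar scores, with a narrow interval on their difference, indicate preserved attraction, while a lower score with fewer departures points first to impaired movement.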